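How do you know that a reagent has done only what you asked of it?

Platelet researchers use GsMTx-4 to block channels that sense force. It also dampens an ATP receptor that promotes clotting, exaggerating the channels' role. Their remedy is to disable that receptor first and see what the peptide still does.

Immunologists put clodronate liposomes into the mouse abdominal cavity to remove its macrophages. Even small doses reach the liver and destroy most macrophages there, so effects may be blamed on the wrong cells. Each experiment has an uncounted casualty.

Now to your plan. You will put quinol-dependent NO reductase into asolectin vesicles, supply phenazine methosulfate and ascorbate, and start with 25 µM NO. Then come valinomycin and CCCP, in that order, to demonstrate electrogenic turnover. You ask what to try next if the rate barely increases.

You are also reading a treatment's whole effect as the loss of one thing, the gradient. Your casualty may be the reductase, which valinomycin can inhibit directly. That would mask acceleration and tempt you to abandon a correct hypothesis.

You can't disable the enzyme as they do the receptor, so remove the gradient instead. Assay in detergent with solvent, each ionophore and both, at your usual doses. Then take vesicles that have never seen valinomycin and add just a protonophore that spared the enzyme, trying 10 µM CCCP. Compare separate coupled and uncoupled traces at matching NO, about 5–10 µM, as your starting concentration may preferentially restrain the uncoupled one.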